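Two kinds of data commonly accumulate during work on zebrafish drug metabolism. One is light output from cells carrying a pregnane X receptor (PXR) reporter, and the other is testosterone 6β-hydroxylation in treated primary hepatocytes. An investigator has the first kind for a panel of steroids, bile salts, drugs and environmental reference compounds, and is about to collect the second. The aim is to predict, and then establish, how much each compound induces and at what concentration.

Most people would first multiply each reporter response by a common factor to predict enzyme induction. Following the signal from dose to product shows why this can fail.

Let the fractional response at concentration C be f = C^n/(EC50^n + C^n), where EC50 is the midpoint and n is the slope. Each assay then reads baseline + (maximum − baseline) × f.

A shared receptor makes similar midpoints plausible. However, enzyme accumulates throughout exposure, so a common scaling factor also requires that both cell types sustain the stimulus equally and use the same pathways. Hepatocytes may consume steroids and bile salts, and they have other receptors. Each maximum must therefore be estimated afresh, which leads to this procedure.

1. Place doses around the reporter midpoints. Expect roughly 20 μM for androstanol and 1 mM for phenobarbital. With n = 1, phenobarbital at 100 μM delivers only about a tenth of its effect, so continue to 3 mM while monitoring viability. The absence of the constitutive androstane receptor in fish is no reason to omit it.

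2. Treat for 48 hours, fit the hepatocyte curves, and compare midpoints and maxima separately across assays. Anticipate phenobarbital reaching about twice androstanol's activity, reversing their reporter order.

3. Detect the aryl hydrocarbon receptor route by measuring ethoxyresorufin O-deethylase. The reference dioxin TCDD should raise both activities with matching subnanomolar potency, far below its PXR range, and will probably give the highest 6β-hydroxylation. Phenobarbital and androstanol should leave the marker unchanged.

4. Because enzymes differ in substrate preference, keep testosterone products separate and add flurbiprofen 4-hydroxylation, where phenobarbital may lead.

5. Test the assumption of sustained exposure by measuring or replenishing any good agonist that induces poorly.

These expectations have a narrow evidence base, and neither clearance nor the receptor assignments are proven. Let the measured curves decide, and do not extend them to whole fish.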